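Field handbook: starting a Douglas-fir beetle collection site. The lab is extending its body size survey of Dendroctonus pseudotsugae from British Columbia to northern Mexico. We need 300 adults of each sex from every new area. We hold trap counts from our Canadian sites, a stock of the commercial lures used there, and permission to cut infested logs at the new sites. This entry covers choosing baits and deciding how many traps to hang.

A trap count reflects how well the bait suits the local population as well as how many beetles are flying, and pheromones can differ across a species' range. Even a lure sold for the region may fit badly. For eastern spruce beetle, the locally matched mix of MCOL, seudenol and spruce terpenes draws several times the catch of the Atlantic product built on frontalin. Our Canadian stock therefore needs checking.

1. Obtain emission profiles for the new population, collecting volatiles from locally reared beetles if none are published. Give this the most care, because it determines which blends get tested.
2. Build blends that match, and prepare the leading one both with and without frontalin. A famous component may be dispensable, and only this pairing separates its effect from other recipe changes.
3. Include the commercial lure and give every treatment the same host terpenes, so that differences can be attributed to the pheromones.
4. Hang twelve-unit funnel traps in ten randomized complete blocks in visibly infested mature forest, at least 15 m apart. Blocking absorbs patchy abundance, and spacing limits interference.
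5. Identify and sex the beetles, then sum counts per trap. Related species may respond too and would distort our size data.
6. If a cup is lost, remove that date from its entire block, so that all lures share the same trapping time.
7. Fit count ~ lure + (1 | block) as a Poisson mixed model. Check overdispersion, which can exaggerate significance. Follow a likelihood ratio test of lure with Tukey-adjusted contrasts to allow for multiple comparisons.
8. Tally predators, because baits differ in how many natural enemies they remove.
9. Divide 300 by the per-trap catch of the scarcer sex, since that sex sets the number of traps.

The spruce beetle evidence is narrow and establishes neither a recipe nor release rates for this species. Frontalin may well prove necessary here. Repeat the comparison in another season before standardizing.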